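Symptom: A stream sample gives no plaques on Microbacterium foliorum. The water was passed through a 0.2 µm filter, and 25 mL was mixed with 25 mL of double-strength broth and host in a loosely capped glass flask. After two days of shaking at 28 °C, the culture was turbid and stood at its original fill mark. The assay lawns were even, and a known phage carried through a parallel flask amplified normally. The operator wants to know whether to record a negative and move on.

Assessment: The negative can stand. A loose cover causes trouble when hosts grow in membrane-bottom wells resting on a sample. Those small wells lose liquid despite their contact with the reservoir, so broth titres fall and soft agar may yield nothing. They need adhesive PCR film on every rim before a blank result means much.

Here the sample was mixed directly with the host in a glass flask. There is no porous floor to drain through, and the unchanged level shows that evaporation was negligible. The loose cap supplies air as intended, so there is no reason to repeat the enrichment with it sealed.

Action:

1. Confirm from the records that the test and control flasks shared the same host culture, medium, calcium supplement and incubation. The control then shows that these conditions support at least one phage.
2. Inspect the test lawn against a dark background with angled light, because tiny or turbid plaques are easily missed.
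3. If any spot is doubtful, pick it into phage buffer, filter it, and plate tenfold dilutions with fresh host. Separate plaques at higher dilutions indicate a phage.
4. If the lawn is uniform, record that no phage was detected on this host from 25 mL of filtered water. Include the medium, temperature and incubation time.
5. Collect new material, preferably from places where the host is likely to live, such as damp soil or compost.
6. Enrich the new samples in the same kind of flask with the same loose cap. Keep the positive control, and include a flask of host alone to reveal contamination.

Scope: The result applies to this portion of water and this strain. The stream may still hold rare phages, phages for other hosts, or phages that were attached to particles removed by the filter.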